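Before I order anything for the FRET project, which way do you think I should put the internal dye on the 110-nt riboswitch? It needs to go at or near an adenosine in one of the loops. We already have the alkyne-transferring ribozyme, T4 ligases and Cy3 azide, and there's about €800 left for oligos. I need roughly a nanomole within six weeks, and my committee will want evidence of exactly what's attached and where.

I'd use the ribozyme to alkylate a short fragment, click on Cy3, then splint-ligate it into the riboswitch. A short labelled piece is much easier to characterise convincingly than a 110-mer.

1. Choose a 15 to 25 nt fragment containing a loop adenosine that suits the ribozyme and avoids ligand or tertiary contacts.
2. Order it with a 5′ phosphate, plus DNA splints and templates for the ribozyme and flanks. Transcribing those should keep you within budget.
3. Pilot the labelling, then scale to about 10 nmol, allowing for 10 to 20% overall recovery.
4. Confirm the adduct by intact mass and its position by RNase digestion with MS/MS. If your ribozyme propargylates N3, expect +38 Da crude but +28 Da after denaturing gel purification, because the ring opens and loses a formyl group. Measure both before adding Cy3. The product still clicks, but describe it to your committee as an aminoimidazole, inferred from mass.
5. Ligate with T4 RNA ligase 2 and gel-purify. The upstream flank needs a homogeneous 3′ hydroxyl end, and the downstream one a 5′ monophosphate.
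6. Compare ligand binding with unlabelled RNA, since alkylating or opening the base can disturb folding.

Try labelling the full-length transcript in the same pilot. If that works well and RNase T1 gives a unique fragment covering the site, you can skip ligation.

If neither works by week two, buy the short fragment with an internal alkyne or amino linker. Get that quote and delivery time now, and reserve the money.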